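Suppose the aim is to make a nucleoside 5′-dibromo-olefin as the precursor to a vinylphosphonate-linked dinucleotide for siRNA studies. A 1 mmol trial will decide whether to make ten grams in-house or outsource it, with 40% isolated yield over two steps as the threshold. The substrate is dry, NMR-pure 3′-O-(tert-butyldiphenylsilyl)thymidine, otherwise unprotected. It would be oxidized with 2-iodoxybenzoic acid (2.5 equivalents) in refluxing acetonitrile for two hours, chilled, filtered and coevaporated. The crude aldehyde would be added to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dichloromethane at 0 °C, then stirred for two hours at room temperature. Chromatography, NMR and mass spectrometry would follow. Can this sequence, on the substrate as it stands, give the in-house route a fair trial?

Dibromo-olefination is most straightforward on simple, robust aldehydes with no acidic protons. This substrate brings a free thymine N3–H, a glycosidic bond and an oxygen substituent β to the aldehyde, so the concern is whether any of these would cause a misleading failure.

The imide is the obvious candidate for protection. It would consume the strong base used to take a dibromo-olefin on to an alkyne, but that step is absent here. The premix nominally supplies two equivalents of a weakly basic ylide, so even complete proton transfer from N3 would leave one for the aldehyde. The accompanying Ph₃PBr₂ could activate the thymine carbonyl, but ring halogenation generally needs added base or heat, whereas aldehyde olefination is fast in the cold. Bromination or cyclonucleoside formation at C5′ requires the alcohol, which the oxidation should have consumed.

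That oxidation is well matched to the substrate. IBX in refluxing acetonitrile normally stops at the aldehyde when water is scarce, and the starting material is dry. Chilling and filtering remove most of the poorly soluble oxidant and its by-product. Nucleoside aldehydes hydrate readily, but the sequence avoids aqueous work-up and includes coevaporation.

Elimination of the 3′-silyloxy group and epimerization at C4′ are chiefly risks with added base or exposure of the aldehyde to silica, and the plan involves neither. Traces of HBr could form, but TBDPS is notably acid-resistant, and thymidine's glycosidic bond is much sturdier than that of a deoxypurine nucleoside.

Finally, 40% overall requires only about 63% per step and corresponds to roughly 250 mg, ample for reliable weighing. NMR would expose triphenylphosphine oxide inflating that mass, and the dibromo isotope pattern will support the assignment.

The yield remains to be measured, but nothing here stacks the trial against the route. I recommend running it as written on the N3-unprotected substrate and applying the 40% threshold.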